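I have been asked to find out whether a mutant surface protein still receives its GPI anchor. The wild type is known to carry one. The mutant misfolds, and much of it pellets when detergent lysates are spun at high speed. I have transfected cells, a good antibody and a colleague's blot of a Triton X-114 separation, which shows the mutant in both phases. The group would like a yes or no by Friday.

That aqueous band could be anchored protein, since aggregates probably hide their lipid. I should therefore denature the whole lysate in 3 M guanidine hydrochloride for 45 minutes before separating anything. Then I need to show release by phosphatidylinositol-specific phospholipase C (PIPLC), which can fail even after dilution to 0.5 M guanidine. So I will dilute, separate at 37°C, discard the aqueous layer and dilute the detergent layer twelvefold, reaching about 0.04 M. Only then will I digest and separate again. Loss from detergent, relative to a sample without enzyme, will indicate an anchor.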